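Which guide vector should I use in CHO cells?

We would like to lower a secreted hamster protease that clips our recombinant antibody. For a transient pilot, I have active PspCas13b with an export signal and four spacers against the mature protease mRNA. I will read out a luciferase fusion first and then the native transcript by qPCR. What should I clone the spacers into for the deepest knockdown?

The usual choice is a U6 vector, but its guides are largely retained in the nucleus, away from your exported enzyme. That limits Cas13b too, however common the pairing is. You may get some knockdown while falling short of what the spacers can deliver.

I would use a modified U1 cassette, which caps the guide and gets it exported:

1. Take the human U1 promoter, about 400 bp, and put adenosine at +1.
2. Insert your 30-nucleotide spacer and then the direct repeat in place of the complete snRNA body. Neither stem-loop 4 nor the Sm site should remain, as the latter is a re-import signal.
3. Preserve the roughly ten native downstream nucleotides and the 3′ box. These take the place of your usual terminator.

Your enzyme needs no change, provided it has no nuclear localisation signal.

The supporting evidence comes from human lines, so treat hamster cells as unproven. Include U6 versions of the same spacers in your pilot, and calculate knockdown against a non-targeting guide for each promoter.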